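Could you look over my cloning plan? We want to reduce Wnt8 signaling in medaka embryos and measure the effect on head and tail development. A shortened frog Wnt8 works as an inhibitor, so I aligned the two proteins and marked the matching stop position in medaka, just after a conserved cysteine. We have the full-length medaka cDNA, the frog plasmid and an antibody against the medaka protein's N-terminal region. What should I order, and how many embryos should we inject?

Most people would order that single aligned construct and borrow the frog sample sizes. It may be a poor inhibitor, however, and normal embryos would then tell you little. Endpoints can behave differently between orthologs: stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. Evidence beyond that pair is lacking, so test medaka directly.

1. Order the aligned version, one about 12 residues shorter, and any neighbors you can afford. Add no terminal residues, since a foreign tail can destroy activity.
2. Inject siblings with equal mRNA doses, including full-length Wnt8 and the frog inhibitor as references.
3. Blot the medaka proteins with your antibody. Divide each band by its loading control, then by the corresponding full-length ratio. Poor accumulation warns of weak activity.
4. Score enlarged heads with reduced tails, which suggest inhibition, separately from defects resembling excess Wnt8. If the references look alike, find a marker that separates them.
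5. Keep a version that accumulates well and inhibits, and attempt rescue with wild-type ligand.

Calculate embryo numbers from that construct's own pilot rates.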